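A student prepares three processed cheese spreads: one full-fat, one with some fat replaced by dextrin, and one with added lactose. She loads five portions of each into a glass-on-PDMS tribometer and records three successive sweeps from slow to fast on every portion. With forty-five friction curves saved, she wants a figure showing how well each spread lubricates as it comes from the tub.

Which curves should represent each spread?

She should average its five first sweeps, speed by speed, because these come closest to intact cheese.

Why not pool all fifteen?

Rubbing apparently breaks the emulsion and deposits fat, reducing later friction. The reduction depends on the recipe, so pooling can hide real differences. This explanation is inferred from curve shapes, and microscopy before and after sliding can test it.

What are the remaining curves for?

She should plot separate means for sweeps two and three. Little change from sweep one suggests a shear-stable spread.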